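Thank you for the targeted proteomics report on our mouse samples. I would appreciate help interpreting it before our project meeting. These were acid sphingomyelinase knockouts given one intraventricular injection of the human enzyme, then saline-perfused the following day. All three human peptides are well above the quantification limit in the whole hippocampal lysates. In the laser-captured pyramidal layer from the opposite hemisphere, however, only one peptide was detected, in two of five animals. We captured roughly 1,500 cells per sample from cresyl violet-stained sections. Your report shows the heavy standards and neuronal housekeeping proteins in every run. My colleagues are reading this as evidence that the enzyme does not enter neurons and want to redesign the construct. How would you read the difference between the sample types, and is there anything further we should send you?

I would not redesign the construct on these results. They show that the enzyme reached the hippocampal sample, but leave neuronal uptake unresolved.

The likeliest explanation is sensitivity. Your 1,500 cell profiles contain little protein, and one peptide appearing in two animals is typical of a signal near the detection limit. Soluble enzyme may also wash out during aqueous staining. Heavy standards confirm that the measurement worked, but cannot reveal earlier losses, and housekeeping proteins are far more abundant.

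Next-day collection may also have been too early. A lysosomal enzyme given into the ventricle can sit mainly around vessels for the first day and take about two days to show in hippocampal neurons, although the timing for yours may differ.

Your colleagues could still be right, because whole lysates include enzyme in the ventricular lining, glia and perivascular and extracellular spaces, which perfusion does not clear. If the lysates came from the injected side, unequal distribution could also contribute.

Please send us the injection side, staining protocol and captured area and thickness, so we can estimate whether the lysate concentration would have been detectable. The most useful samples would be adjacent stained and unstained sections to test washout, and pooled captures of around 10,000 cells using an ethanol-based stain. Include an equal area of neighbouring tissue and an untreated knockout control, all on dry ice.

At the meeting, I would propose confocal staining for the human enzyme with NeuN and LAMP1, on your existing tissue and a few mice collected at 48 and 96 hours. A redesign becomes reasonable if enzyme surrounds the neurons but is still absent from their lysosomes at those later times.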